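A plant geneticist naturally assumes that a true mutation will appear in every plantlet of a clonal line. But plantlets can inherit different mixtures of cells, so keeping only shared mutations throws away real deletions. In general, a requirement modelled on the expected case erases genuine variety.

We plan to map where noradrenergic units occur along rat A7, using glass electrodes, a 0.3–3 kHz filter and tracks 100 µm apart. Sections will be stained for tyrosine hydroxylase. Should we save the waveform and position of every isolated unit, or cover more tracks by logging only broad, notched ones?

The faster option discards observations on sight, so anything real but atypical leaves no record.

| Part | Plantlets | A7 map |
|---|---|---|
| Requirement | Present in all replicates | Broad and notched |
| Casualty | Unevenly inherited deletion | Smooth or briefer spike |
| False impression | Few deletions | Sparse noradrenergic territory |

Save every unit. Putative noradrenergic spikes frequently have no notch, and their durations overlap those of ordinary spikes. Their more useful trait is a trough delayed out of proportion to the first phase. Divide onset-to-trough time (D3) by onset-to-zero-crossing time (D2), which cancels overall stretching. Values above about 1.7 indicate candidates, although the evidence is limited and a gap in your own distribution should set the boundary. Map candidates as putative noradrenergic only where their sites fall among stained cells.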